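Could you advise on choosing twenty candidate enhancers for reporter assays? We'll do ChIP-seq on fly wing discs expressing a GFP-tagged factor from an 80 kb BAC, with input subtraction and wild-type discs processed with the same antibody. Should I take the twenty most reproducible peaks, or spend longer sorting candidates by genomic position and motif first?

Antibody cross-reaction is the usual worry, but your wild-type discs should reveal that. My concern is that you are ranking candidates that differ in a second ingredient of the score. Those rich in that ingredient rise without having more of the property you want. Psychologists meet this when scoring how well people learn to ignore a distractor: easily distracted people can look like better learners because they have more to suppress.

Your second ingredient is DNA dosage. Reads from the BAC map back to its native interval, and subtraction probably leaves magnified background there. Every tagged replicate has the same extra DNA, so these calls can reproduce nicely, and you could spend months making reporters from unbound fragments.

Take the longer route, because doubtful peaks can crowd a BAC's entire source interval even after input and untagged controls. Set aside everything within the 80 kb, and derive the motif from peaks elsewhere. Readmit a candidate only on separate evidence, such as a strong motif match beside a clear summit, after checking that random windows there rarely match. Then pick your twenty.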